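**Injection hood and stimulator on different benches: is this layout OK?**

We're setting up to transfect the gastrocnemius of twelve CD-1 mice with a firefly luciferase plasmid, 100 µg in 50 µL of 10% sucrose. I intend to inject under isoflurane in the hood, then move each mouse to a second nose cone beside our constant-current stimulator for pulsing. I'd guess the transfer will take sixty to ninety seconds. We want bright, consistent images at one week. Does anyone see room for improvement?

**Best answer**

Bring the stimulator to the mouse. In mouse gastrocnemius at constant current, a one-minute gap between injecting and pulsing loses about half the expression, and your transfer takes at least that long.

The sucrose lowers conductance around the injection, but the effect starts wearing off quickly and has vanished by five minutes, even with 50 µL. As it wears off, the same current generates less voltage across the electrodes. The resulting weaker field is the likeliest reason for the dimmer legs.

If a delay were unavoidable, you could measure conductance at that delay and try more current to restore the voltage. That adds charge and heat and may not bring the expression back, whereas moving the box removes the delay.

Put it on a cart beside the hood and use an injection needle that carries the electrodes. Before touching the leg, set five 4 ms square pulses, 50 mA and a 120 V limit. Get the first electrode through the fascia, inject, go 2 mm deeper, and hit the trigger right then.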